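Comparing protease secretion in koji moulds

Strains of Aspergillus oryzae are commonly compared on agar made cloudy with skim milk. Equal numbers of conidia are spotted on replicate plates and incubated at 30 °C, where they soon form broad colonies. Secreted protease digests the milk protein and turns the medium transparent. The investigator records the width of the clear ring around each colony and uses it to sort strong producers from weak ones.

A visible ring shows only how far digestion has outrun growth. A. oryzae can cover agar as fast as it clears it, so even a good producer may show no ring. Earlier readings may fail because little enzyme has accumulated.

Grow the plates for 3 days at 30 °C, mark the colony edges, and hold them for 7 days at 4 °C, protected from drying. Cold halts the colony while secreted enzyme keeps diffusing and slowly digesting. Check that the edges stayed put, then calculate halo width as (clearing diameter − colony diameter)/2.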